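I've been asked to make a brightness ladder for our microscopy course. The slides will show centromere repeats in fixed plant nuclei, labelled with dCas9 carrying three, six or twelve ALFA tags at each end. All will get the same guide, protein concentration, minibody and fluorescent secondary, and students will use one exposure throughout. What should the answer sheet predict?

Writing 1:2:4 would assume that a detector reports every added binding site, and that the molecule bearing those sites is indifferent to them. Proportionality of that sort can hold over a limited range and then fail, perhaps because the additions begin to interfere with their carrier.

My top rung puts twenty-four tags on a protein that must still bind DNA. They may impair it, though that isn't established. If I list that slide as the brightest, students with perfectly good technique will think they have spoiled it.

The known behaviour of ALFA-dCas9 under two antibody layers is a nearly proportional rise from three to twelve tags in total. So I'll predict that six per end is about twice as bright as three per end, and that twelve per end falls back, with higher background. Short linkers make no measurable difference to signal, so I won't count on them to mend the series. For a rising ladder, I'll request three tags at one end, three at each and six at each, and expect roughly 1:2.6:5.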